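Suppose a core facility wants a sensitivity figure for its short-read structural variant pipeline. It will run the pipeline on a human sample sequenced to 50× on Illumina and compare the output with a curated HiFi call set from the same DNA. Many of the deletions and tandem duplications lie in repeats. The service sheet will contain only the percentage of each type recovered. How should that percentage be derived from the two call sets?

Start with how a call comes about. The sample carries a variant, fragments from that region are sequenced, the reads are aligned, and the caller reports an event if the evidence passes its thresholds. A failure at any stage leaves the variant out of the output.

Separating those stages matters when someone explains a miss, for instance by claiming that a junction without split reads must look like the reference. Distinctive junctions also go unsupported when too few correct reads cross them. This service sheet reports only how much is recovered, so the ordinary recall calculation is right.

1. Fix the comparison set. Apply the same size range and confident regions to both call sets, and let N be the number of HiFi variants of one type that remain.

2. Fix the matching rule. Choose tolerances for position and size, and treat a tandem duplication and its equivalent insertion as the same event. Allow each short-read call to match at most one HiFi variant.

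3. Score each variant. Set x(i) to 1 if HiFi variant i has a matching call that passes the pipeline's filters, and to 0 otherwise.

4. Add the scores. The number recovered is TP = x(1) + x(2) + … + x(N), and the number missed is FN = N − TP.

5. Take the mean. Recall is TP / (TP + FN), which equals TP / N.

6. Observe that causes drop out. However the misses might be divided among explanations, each still scores 0. Moving one from one explanation to another changes neither TP nor N, so recall stays the same.

Calculate 100 × TP / N once for deletions and once for tandem duplications, and put those two percentages on the service sheet.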